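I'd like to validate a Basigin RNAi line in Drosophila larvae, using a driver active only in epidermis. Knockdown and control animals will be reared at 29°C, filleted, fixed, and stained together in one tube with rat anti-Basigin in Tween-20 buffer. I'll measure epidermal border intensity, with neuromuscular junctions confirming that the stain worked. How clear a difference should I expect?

Tube-to-tube variation is the usual worry, but your shared incubation takes care of it. I'm more interested in your reading abundance from binding after a crosslinking step. Sites made inaccessible give the same darkness as sites removed. Lipid biochemists meet something similar when they block a membrane before adding their test protein: real binding can vanish, possibly because the blocker sits over the lipids.

Your early arrival is fixative. Whether it actually covers the epitope is unknown, but it leaves even normal epidermis without specific Basigin staining, while neurons and junctions stay bright. Expect background in both groups, and a misleading positive control. You could discard a perfectly good RNAi line.

Move the primary ahead of fixation. Incubate fresh fillets of both genotypes for 15 minutes at room temperature, at 1:100 in detergent-free saline. Rinse in PBS three times for 3 minutes, and fix immediately in 4% paraformaldehyde for 18 minutes. Stay with Tween-20 and avoid Triton. Once control borders stand clearly above a no-primary fillet, an effective knockdown should reduce that surface signal.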